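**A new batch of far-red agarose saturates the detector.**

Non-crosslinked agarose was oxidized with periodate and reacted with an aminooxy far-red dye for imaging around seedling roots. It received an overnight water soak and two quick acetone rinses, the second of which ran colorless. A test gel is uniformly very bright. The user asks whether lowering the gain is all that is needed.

The telling detail is that the polymer was only soaked and rinsed, and was never dissolved during cleanup. After such treatment, nearly all the fluorescence can come from unattached dye. Colorless rinses say little about what remains inside.

**Diagnose it by photobleaching.** Lower the gain until nothing saturates, record a baseline and bleach a 10 µm spot about 100 µm into a water-covered gel. Track it for 500 seconds. Divide the intensity that returns by the initial drop; the plateau approximates the mobile share. A spot that will hardly darken also suggests free dye.

**Fix it by dissolving the agarose.** For 150 mg dry mass, rinse with acetone, then dissolve fully in 20 mL DMSO, protected from light. Precipitate with acetone, collect the solid and steep it overnight in 200 mL acetone. Rinse with water, then acetone, and air-dry for two days.

**Confirm it in a fresh gel.** Experience covers few dyes, so test several spots, one for 1–2 hours, alongside the old gel. Repeat the treatment if any fluorescence returns.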